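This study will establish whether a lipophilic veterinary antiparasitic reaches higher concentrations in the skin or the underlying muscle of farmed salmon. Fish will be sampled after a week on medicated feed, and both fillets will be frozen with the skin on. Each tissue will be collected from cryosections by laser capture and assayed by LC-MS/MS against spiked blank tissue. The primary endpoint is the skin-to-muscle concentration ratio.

Each reading arises from the drug that survives sectioning and capture and is then released by extraction. That fraction may differ enough between skin and muscle to invert their ranking, and standards spiked at extraction cannot reveal it. We will therefore also assay conventional homogenates of both tissues from each fish. For each tissue, f will be the geometric mean of the per-fish captured/homogenate ratios. The endpoint will be the raw ratio × f(muscle) / f(skin), with an interval obtained by resampling fish. If the methods agree, values will remain unscaled.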